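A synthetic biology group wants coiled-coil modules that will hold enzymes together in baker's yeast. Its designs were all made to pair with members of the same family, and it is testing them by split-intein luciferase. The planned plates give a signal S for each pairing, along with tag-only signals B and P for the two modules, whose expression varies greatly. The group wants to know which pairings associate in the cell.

Every pairing here was designed to bind, so none can be trusted to reveal background. That matters because the background's dependence on expression must be measured.

Random collisions suggest that nonspecific light equals c(B × P). Real reporters can respond less steeply, so write it as c(B × P)^β. If association raises output by a factor E, then

S = E·c(B × P)^β.

Dividing by B × P leaves a factor of (B × P)^(β − 1), which rewards poorly expressed coils whenever β is below one. Taking logarithms instead, with α = log c, isolates the desired quantity:

log E = log S − α − β·log(B × P).

To obtain α and β, use cases where E is one. Add dozens of pairings between the coils and unrelated proteins to the same run, matching the designs' spread of B × P. Fit their log S against log(B × P), then rank designs by log E. Fitting the designs themselves would absorb binding into the baseline.

The straight line is an assumption in yeast, so check that withheld negatives scatter evenly around zero throughout.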